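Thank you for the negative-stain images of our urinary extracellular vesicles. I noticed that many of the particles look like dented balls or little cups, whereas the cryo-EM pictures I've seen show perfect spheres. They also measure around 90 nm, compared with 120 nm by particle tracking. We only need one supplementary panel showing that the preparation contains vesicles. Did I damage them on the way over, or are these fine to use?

They're fine to use, and nothing you describe suggests that you damaged them. Cups and dented balls are the usual appearance of extracellular vesicles in negative stain. The vesicles partly collapse as they dry on the grid, and stain pools in the hollow. Cryo-EM freezes them while they are still hydrated, which is why they stay round. Real damage would look more like widespread torn membranes and fragments, with few recognisable vesicles left.

The size difference is expected too. Drying can shrink vesicles, whereas particle tracking measures their hydrodynamic diameter in liquid, including surface proteins and associated water. It also tends to miss the smallest particles because they scatter so little light, which pushes its average up. Values of 90 and 120 nm are in good agreement, so I'd report both with the method beside each.

For the panel, choose a representative wide field containing several vesicles and add a close-up of one or two, with a scale bar on each. Something like 500 nm for the overview and 100 nm for the inset usually works. If you see long filaments in the background, they are most likely uromodulin, which commonly comes along in urine preparations. They don't undermine your point, and a short mention in the legend is better than cropping them out.

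The legend could read, "Negative-stain transmission electron micrograph of the urinary extracellular vesicle preparation, showing vesicles with the cup-shaped appearance typical of dried specimens." Put the stain, any fixation, the microscope and the accelerating voltage in the methods. If you quote the 90 nm figure, say how many particles were measured, ideally at least 100 across several fields.

Alongside your particle tracking and the usual marker blots, these images will do the job, so there's no need for a fresh preparation or cryo-EM.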